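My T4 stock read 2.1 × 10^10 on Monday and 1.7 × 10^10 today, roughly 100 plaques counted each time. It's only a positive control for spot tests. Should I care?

No, those two readings agree within counting error. A count of 100 plaques has a standard deviation of about 10% from chance alone, so the difference between two such counts has one of about 14%. Your gap is around 20%, which is unremarkable even before you allow for pipetting through a dilution series. Call the stock 2 × 10^10 PFU/mL and carry on.

Even a real drop of that size would make no difference to a positive control. A 10 µL spot of neat stock delivers about 2 × 10^8 PFU, vastly more than you need to clear a patch of sensitive lawn.

T4 usually keeps well for years at 4°C in the dark, so a few months between titres is fine. I'd only look into it if the titre fell about tenfold, kept sliding over several checks, or the control spot turned weak. In that case, try a fresh host culture before making a new lysate, since a tired lawn is a common culprit.

If you'd like a running check for almost no effort, add a 10 µL spot of the 10^-7 dilution to your usual control plate. It should give about 20 plaques, and it will reveal a real decline long before the neat spot does.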